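A measurement may need only one durable feature, which can outlast the specimen as a whole. Collagen IV, for example, ought to fade from mass spectra once collagenase has cut it into fragments that searches miss. It stays prominent, probably because its end domains resist the enzyme and give strong peptide signals.

Similarly, spiders shelved for years in strong ethanol can still supply thousands of coding sequences from their RNA. Drying probably slows the damage, and overlapping scraps are enough to reconstruct a gene. Each time, the assay asks for less than the treatment leaves.

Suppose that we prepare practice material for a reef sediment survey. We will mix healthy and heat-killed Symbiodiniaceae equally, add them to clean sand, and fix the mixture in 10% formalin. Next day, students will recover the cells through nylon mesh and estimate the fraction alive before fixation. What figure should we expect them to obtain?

A destructive step lies between the state of interest and its measurement, and such steps often erase less than expected. Formalin acts as the enzyme or the long storage did, while the cells' response to a dye is the candidate survivor. Students who assume that it is gone will judge by shape and probably report more than half, because killed cells can look normal.

With trypan blue, they should obtain about half. This rests on a limited, unexplained observation: cells fixed alive reportedly keep the dye out, while cells already dead take it in. Have students stain for five minutes at 0.16%, make eight hemocytometer counts, and score golden-brown as alive and blue as dead. Fix each unmixed suspension too, and confirm that they give opposite colours.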